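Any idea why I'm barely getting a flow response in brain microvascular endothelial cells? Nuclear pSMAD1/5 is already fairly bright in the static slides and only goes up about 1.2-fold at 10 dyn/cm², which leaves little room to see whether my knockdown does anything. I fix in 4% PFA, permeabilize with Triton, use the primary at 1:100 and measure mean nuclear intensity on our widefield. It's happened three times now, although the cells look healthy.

Most likely your medium is already driving the pathway. Serum contains BMP9 and BMP10, and flow largely sensitizes endothelial cells to these ligands, so in full serum there may be little left for shear to add. I'd work through these in order.

1. Lower the baseline to check the assay. If you aren't already starving, try 0.2 to 0.5% serum without growth supplements for 4 to 6 hours. Run flow in that same medium and give static slides identical medium changes, since fresh serum alone induces pSMAD1/5. If both signals vanish, add back BMP9 at roughly 1 to 100 pg/mL and choose the dose with the best fold change.
2. Check how much of the brightness is background. A 1:100 primary and widefield haze can both compress a real difference. Try 1:400 and 1:800, include a secondary-only control, avoid saturated pixels and subtract background before measuring within DAPI masks.
3. Make sure you aren't missing the peak. Compare 30, 60 and 120 minutes of flow, fixing immediately.
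4. Consider the cells and shear level. Brain endothelium can respond differently from HUVECs and often aligns poorly, so use KLF2 qPCR after about 4 hours to confirm flow sensing, and try 20 dyn/cm² if it is weak.

The quickest way to sort this out is one static plate with four conditions: your current medium, low serum, low serum with 1 ng/mL BMP9 for 45 minutes, and current medium with 1 µM LDN193189 for 1 to 2 hours. If starvation and inhibitor dim the nuclei, the baseline is real signaling. If they stay bright with inhibitor, suspect the staining. The gap between inhibitor and BMP9 shows your usable range.

Should that range stay narrow, switch to a western for pSMAD1/5 over total SMAD1, backed by ID1 qPCR. I'd want a reproducible response of around twofold in low serum before returning to the knockdown.

Scarce BMP9 can make a ligand-capturing co-receptor such as Endoglin look essential, which may or may not apply to your target. Before claiming that vessels need it, also compare knockdown with control in unstarved cells in 20% serum at 30 minutes and 24 hours, even if induction is smaller.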